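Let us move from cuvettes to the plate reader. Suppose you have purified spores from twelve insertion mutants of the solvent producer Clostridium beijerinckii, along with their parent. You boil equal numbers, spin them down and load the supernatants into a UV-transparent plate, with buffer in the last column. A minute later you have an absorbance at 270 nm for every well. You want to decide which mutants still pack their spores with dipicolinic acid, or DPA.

If you pass every mutant that matches the parent, you may pass one with almost no DPA. Proteins and nucleotides absorb at this wavelength too, so empty spores can give a high reading before anyone heats them. Your buffer wells contain none of that material, and duplicate wells merely repeat the error.

So redesign the plate around pairs. Grow about three preparations per strain and divide each into two 1 ml portions of roughly 2 × 10^7 spores. Boil one for an hour while its partner sits at 37°C. Spin, read both, and report both numbers alongside boiled minus unboiled.

Then confirm by fluorescence. Combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes, excite at 270 nm and collect at 545 nm, with standards in matching buffer. Where the assays conflict, believe terbium, provided it recovers DPA you deliberately add.

This background is known from Clostridium difficile mutants. Your unheated wells will tell you whether your organism has it.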